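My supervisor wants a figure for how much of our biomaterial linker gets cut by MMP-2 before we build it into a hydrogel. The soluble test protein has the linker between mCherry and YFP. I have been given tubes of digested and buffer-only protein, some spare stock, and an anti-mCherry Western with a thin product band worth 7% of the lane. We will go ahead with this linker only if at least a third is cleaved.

Could 7% on this membrane be a third in the tube? It could. Once mCherry is separated from its partner, a blot may register it so poorly that cleavage looks five or more times smaller than it is. That is enough to reverse our decision, however tidy the band looks.

Since I have spare stock, I can measure the response. I'll digest some until no precursor remains and load it beside an equal amount of untouched protein and my samples. Dividing the standard's free mCherry signal by the untouched fusion signal gives k. With P for my product band and U for the remaining fusion, the cleaved fraction is P/(P + kU). We would pass if k were about 0.15 or less. I can't assume that, because the effect rests on few observations and its cause is unproven.

I'll also develop a duplicate blot with anti-GFP to see whether the YFP side tells a different story. Both pieces are about the same size and might be missed together, so I'll read FRET in the tubes as well, placing the sample between uncut and fully cut controls. I won't reject the linker before those checks are done.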